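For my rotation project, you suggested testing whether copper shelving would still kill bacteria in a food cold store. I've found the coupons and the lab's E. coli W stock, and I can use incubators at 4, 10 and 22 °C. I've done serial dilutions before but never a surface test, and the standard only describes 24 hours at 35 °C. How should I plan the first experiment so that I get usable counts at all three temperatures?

Run a small range-finding time course first, because cold slows copper killing and a single 24-hour sample could be blank everywhere.

1. Degrease, disinfect and dry all coupons identically, including stainless steel controls. Bring them to temperature in closed boxes with damp tissue.
2. Wash a culture of fixed age, say 18 hours, and resuspend in saline at about 10^8 CFU/mL. Always grow it the same way, since broth-grown cells can be harder to kill than agar-grown ones.
3. Put 20 µL on each coupon under a sterile 18 mm coverslip, giving about two million cells.
4. Sample at 15, 30, 60, 120 and 240 minutes at 22 °C, and at 1, 2, 4, 7 and 24 hours at 4 and 10 °C. Use two separate copper coupons per time, with steel at the start and end. Include copper at time zero.
5. Vortex each coupon and coverslip in 10 mL of Dey-Engley neutralising broth to stop the copper acting.
6. Plate 100 µL of neat through 1,000-fold dilutions, and incubate everything at 37 °C. Recheck at 48 hours for injured cells.

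Record blank neat plates as below 100 CFU per coupon. Practise recovery from steel beforehand, aiming to get at least half back.

If counts are too low, try 10^9 CFU/mL, which on wet copper can give more survivors with little change in log reduction. This varies between labs, so check both densities side by side at your temperatures.

Then repeat with three independent cultures, concentrating samples where the counts fell. Add a dry inoculum later if the real shelves are mostly dry.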